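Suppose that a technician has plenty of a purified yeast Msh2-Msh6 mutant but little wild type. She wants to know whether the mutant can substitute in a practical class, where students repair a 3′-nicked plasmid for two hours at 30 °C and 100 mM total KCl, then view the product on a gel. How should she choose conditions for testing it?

Judging an altered component in a single mild setting often flatters it, because its weakness emerges only under strain. Here, 100 mM KCl can conceal a defect in Mlh1-Pms1 activation that shows at 140 mM, possibly by stabilising weakened interactions. Anyone calling a mutant generally proficient therefore needs repair and nicking assays at more than one matched salt concentration.

That error requires a conclusion that reaches beyond the tested conditions. Hers concerns only the class reaction. The mutant may well fail at higher salt, but the students will never take it there.

She should use the class recipe exactly, at 100 mM total KCl, running mutant, wild type and a reaction without Msh2-Msh6 side by side. If the mutant reproducibly gives a clear repair band above background, she can issue it to the class.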